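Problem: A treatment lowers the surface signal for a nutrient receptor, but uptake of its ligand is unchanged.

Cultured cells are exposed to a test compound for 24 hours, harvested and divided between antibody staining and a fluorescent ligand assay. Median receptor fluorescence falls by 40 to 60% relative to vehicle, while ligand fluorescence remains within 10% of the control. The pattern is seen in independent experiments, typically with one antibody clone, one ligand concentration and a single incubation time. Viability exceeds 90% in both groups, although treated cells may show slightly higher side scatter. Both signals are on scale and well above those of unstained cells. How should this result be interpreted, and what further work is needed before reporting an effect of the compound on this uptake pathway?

The result shows reduced antibody binding, with no demonstrated effect on uptake. Most likely, surface receptor has fallen but the assay is insensitive to it, because accumulation has plateaued or excess ligand is entering by other routes. Alternatively, fewer surface receptors may sustain uptake by cycling faster, cold staining may miss receptor that surfaces at 37°C, or the compound may mask the epitope.

First establish that uptake is receptor dependent, using a 50 to 100-fold excess of unlabelled ligand and, ideally, a knockdown. Then measure initial rates, for example at 2, 5, 10 and 20 minutes, across concentrations spanning the expected Kd. Remove surface ligand by acid washing or quenching. Include unstained cells for each treatment, since higher side scatter can accompany increased autofluorescence.

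Next, check the staining with a second clone against a different epitope and with ligand binding at 4°C. If both fall, surface loss is real in cold cells, whereas a fall confined to the original clone suggests masking. Surface CD36 can rise on warming in some macrophages, though your receptor may differ. For each treatment, stain aliquots kept cold or warmed for the assay's duration, subtracting background. If warming closes the gap, cold staining probably understates the receptor available during uptake. Permeabilised staining or a western blot will distinguish redistribution from loss of total protein. Should the methods disagree, surface biotinylation provides an independent measurement.

Report inhibition only if the specific initial rate falls across at least three independent experiments. If it holds despite confirmed surface loss, test internalisation and recycling rates. Until then, describe reduced surface staining with unchanged ligand accumulation under the conditions tested.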